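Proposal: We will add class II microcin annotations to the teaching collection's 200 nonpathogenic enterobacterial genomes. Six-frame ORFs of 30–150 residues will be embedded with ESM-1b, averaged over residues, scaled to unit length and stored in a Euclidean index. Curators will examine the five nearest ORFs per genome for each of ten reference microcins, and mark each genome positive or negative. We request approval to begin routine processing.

Review: One preparatory step makes all the vectors equally long. Once that is done, straight-line distance depends only on the angle between them, and any distinction carried by magnitude is gone. In a crowded search, losing a useful distinction can cost the true match its place.

The proposed index is therefore a cosine search, with exactly the same ranking. For divergent microcins against whole genomes, cosine can fail to shortlist a genuine member with any of the references. Whether the loss of magnitude explains this remains untested. The practical risk is that curators never see the right ORF, and the catalogue acquires false negatives that later users will trust.

I recommend revision before processing. Remove the scaling and store the residue averages as they are. The Euclidean index can then stay, or be replaced with Manhattan distance, which performs very similarly.

Because the evidence is narrow and other groups' experience is mixed, please verify the revised pipeline locally. Known microcins should retrieve one another within the top five, excluding self-matches, against all of a genome's tens of thousands of ORFs. A few hundred decoys can conceal the problem. Replace "negative" with "not detected", and assign that label only after this control succeeds.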